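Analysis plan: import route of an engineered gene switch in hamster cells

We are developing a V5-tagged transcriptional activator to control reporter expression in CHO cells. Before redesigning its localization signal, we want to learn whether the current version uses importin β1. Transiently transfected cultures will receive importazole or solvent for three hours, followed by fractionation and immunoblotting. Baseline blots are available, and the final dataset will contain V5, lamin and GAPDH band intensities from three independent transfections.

A cytoplasmic V5 protein sharing the activator's promoter will undergo identical treatments. Its cytosolic loss will estimate the overall depletion that importazole can cause in transiently expressed proteins within three hours. Because depletion can weaken both bands, requiring cytosolic buildup could miss blocked import.

We will assign importin β1 dependence only if the activator's marker-normalized nuclear signal consistently falls proportionally further than the cytosolic signals of both proteins, while the control's nuclear background holds.

Depletion varies between laboratories and may not occur in CHO cells. Whole lysates, with and without drug, will show whether it does and whether the control follows the activator.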